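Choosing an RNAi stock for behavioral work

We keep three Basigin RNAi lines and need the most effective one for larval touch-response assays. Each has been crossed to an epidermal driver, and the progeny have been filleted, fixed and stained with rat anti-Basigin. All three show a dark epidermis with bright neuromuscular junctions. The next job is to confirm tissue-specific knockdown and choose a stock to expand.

Restain before choosing. Even normal epidermis can look empty when fixed first, while junctions remain bright, so these slides cannot demonstrate knockdown.

1. Dissect driver-only larvae alongside each cross, because loss is meaningful only if control epidermis stains.
2. **Before fixing, apply primary for 15 minutes at room temperature.** This order reveals epidermal Basigin. Begin at 1:100 in saline, omitting detergent to protect membranes.
3. Remove unbound antibody with three PBS rinses of 3 minutes each.
4. Preserve the tissue immediately with 4% paraformaldehyde, shaking gently for 18 minutes at room temperature.
5. Use Tween-20, initially 0.3%, for washing, permeabilization, blocking and secondaries, then mount. The antibody reportedly requires it in place of Triton X-100, though this change is insufficient alone.
6. Image with fixed-first and no-primary controls at matching settings, so brightness is comparable.
7. Check the control pattern against a GFP trap, because live labeling can cluster proteins.

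Favor the line that most clearly loses cell-border staining. Treat this as a qualitative judgment about surface protein only.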